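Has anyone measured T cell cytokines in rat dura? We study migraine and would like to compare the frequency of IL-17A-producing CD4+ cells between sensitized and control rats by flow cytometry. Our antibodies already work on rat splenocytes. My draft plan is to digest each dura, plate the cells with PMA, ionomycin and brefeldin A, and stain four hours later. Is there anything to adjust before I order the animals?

A quick run of that plan could give you a percentage that reflects which cells survived as much as which cells make IL-17A. In mouse dura, stimulation after digestion is reported to leave much poorer viability than stimulation of the undigested membrane. With so few T cells, losses also add counting noise.

I would try stimulating first. Cover the whole dura with RPMI plus 10% serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A. Leave it for four hours at 37°C under 5% CO₂. Next, release the cells with 2.5 mg/mL collagenase D and 125 µg/mL DNase I for 30 minutes at 37°C, and filter, wash and stain them.

These are mouse working conditions, and the benefit is a single group's unquantified finding. Rat dura is thicker, so it may behave differently. Test both sequences on a few matched samples, with an intact brefeldin-only control for background. Choose on viability, total live CD4+ cells recovered and cytokine signal. Your splenocytes can stay on their existing protocol.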